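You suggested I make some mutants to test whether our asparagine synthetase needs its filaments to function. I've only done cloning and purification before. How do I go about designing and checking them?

Aim for two or three mutants that break the filament contact while leaving the enzyme otherwise intact. Open a filament structure of your protein or a close homolog in ChimeraX, and use PISA to find residues buried between repeating units. Avoid both active sites, the ammonia tunnel and the dimer interface. Without a structure, use AlphaFold and conserved surface patches as rough guides.

Pick five or six positions and make single substitutions by site-directed mutagenesis. Reversing a charge or replacing a hydrophobic contact with a charged residue usually disrupts more than alanine does. Sequence the whole gene, then purify each alongside wild type.

Check assembly by negative stain EM under conditions where wild type forms filaments, which your EM facility can help with. Image every mutant, since one that has lost its filaments can still look normal on a native gel and in activity assays. If filaments persist, combine mutations. Keep mutants that give a clean gel filtration peak, and favor those that melt within a few degrees of wild type in a thermal shift assay, since misfolding would also reduce activity. Losing filament contacts may itself lower the melting temperature, so keep a less stable mutant too if it stays soluble and active.

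Then measure asparagine or AMP production across substrate concentrations, confirming that wild type is still filamentous at the assay concentration. If independent mutants share a defect, filaments probably matter for catalysis. If activity is normal, test whether they rescue knockout cells without asparagine at native expression levels, because the filaments may instead serve regulation or storage.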